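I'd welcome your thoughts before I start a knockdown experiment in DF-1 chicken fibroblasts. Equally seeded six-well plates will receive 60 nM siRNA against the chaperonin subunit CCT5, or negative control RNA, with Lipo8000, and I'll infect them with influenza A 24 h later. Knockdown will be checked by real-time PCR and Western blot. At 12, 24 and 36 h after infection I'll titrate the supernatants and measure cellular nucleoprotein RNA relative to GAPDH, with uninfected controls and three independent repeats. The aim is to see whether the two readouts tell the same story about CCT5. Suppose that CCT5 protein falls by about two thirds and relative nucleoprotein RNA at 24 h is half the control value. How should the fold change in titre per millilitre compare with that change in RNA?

The two readouts have different denominators. Nucleoprotein RNA relative to GAPDH approximates viral RNA per cell, whereas titre per millilitre reflects output per cell multiplied by cell number, accumulated over time. Equal seeding does not guarantee equal numbers later, because CCT folds actin and tubulin and its depletion can slow growth.

The 24 h sample comes 48 h after transfection, or roughly two doublings. However, existing CCT5 takes a day or more to decline, a third remains, and both confluence and infection restrain the control cells. A deficit of roughly 10–30% is plausible, which would turn a titre ratio of 0.5 into 0.35–0.45. Doubling the apparent effect would require losing half the cells, which is unlikely and should be visible. A cell count in the uninfected wells would establish the correction.

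Timing could also separate the readouts. An influenza cycle takes roughly 6–10 h, so at 12 h the titre may be low and partly residual inoculum. By 36 h, the controls may be running out of susceptible cells, allowing the knockdown wells to catch up. The 24 h sample is probably the most informative, provided titres are still rising. An additional role for CCT5 in assembly would lower titre further than RNA, but nothing given requires one.

Finally, a twofold change is only 0.3 log10, comparable to the usual scatter of an endpoint titration. Plaque counts would resolve it better.

The titre should therefore fall in the same direction and by a similar or slightly larger factor, roughly two- to threefold, or 0.3–0.5 log10, at 24 h. That would count as agreement between the readouts. Only a considerably larger fall, persisting after correction for cell number, would suggest an additional defect late in the viral cycle.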